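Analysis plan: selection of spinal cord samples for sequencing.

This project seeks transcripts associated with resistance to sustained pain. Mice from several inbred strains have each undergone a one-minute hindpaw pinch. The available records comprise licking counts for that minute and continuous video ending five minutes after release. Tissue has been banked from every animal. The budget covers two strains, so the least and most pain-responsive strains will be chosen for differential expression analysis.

Strains will be ranked only after rescoring. Intense responders may shake the paw instead of licking it, so ranking on licking could put a sensitive strain in the resistant group and invert the expression contrast. Main outcomes will be shaking seconds during the pinch, licking during the pinch, and licking over the five minutes after release. Heavy shaking with persistent licking afterward will count as high responsiveness. Resistance will require low values on all three, with intact movement. Because evidence for displacement is narrow, we will inspect individual bout timelines before committing tissue.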